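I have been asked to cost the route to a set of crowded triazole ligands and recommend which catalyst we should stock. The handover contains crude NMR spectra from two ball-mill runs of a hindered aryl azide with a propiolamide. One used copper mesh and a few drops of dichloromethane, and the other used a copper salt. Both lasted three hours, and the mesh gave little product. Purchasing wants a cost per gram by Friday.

Normally I would divide the materials cost by the product obtained, but that would price mesh on a run that may understate its yield severalfold. It had no reductant and little time. Although the copper is already metallic, sodium ascorbate can help, possibly by releasing Cu(I) from surface oxides and keeping it reduced.

Once I have confirmed that the azide tolerates heat and impact and contains no sodium azide, I will repeat the reaction at 0.025 mmol, with and without 1.0 equivalent of ascorbate. Each jar gets 1.5 equivalents of azide, acid-rinsed mesh at eight times the alkyne's mass, and 0.23 µL of dichloromethane per milligram of total solids. I will mill at 30 Hz and take NMR readings against an internal standard at 3, 6 and 8 hours, continuing if conversion is climbing. The salt needs the same time points for a fair comparison.

The costing will use those yields. I will mark it provisional, because the evidence covers very few substrates at milligram scale and the copper loading is unoptimized.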